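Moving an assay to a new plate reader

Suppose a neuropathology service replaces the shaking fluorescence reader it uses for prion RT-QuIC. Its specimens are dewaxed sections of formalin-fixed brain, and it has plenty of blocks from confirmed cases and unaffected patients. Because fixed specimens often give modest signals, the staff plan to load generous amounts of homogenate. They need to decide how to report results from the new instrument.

Generous loading mainly threatens specificity. Dewaxed brain usually amplifies uninhibited at 10⁻² to 10⁻³ tissue, but some laboratories see negatives react there too.

Begin at the microtome, using separate unused blades to remove each block's surface and to collect its sections. Recut questionable specimens this way, since repetition may clear a chance reaction yet reproduce one caused by transferred prions. Then, holding reader settings constant, compare dilution series from strong positives, weak positives and dozens of matched negatives. Report only at the dilution that distinguishes them best, trying 10⁻⁴ first (1:1,000 from 10% homogenate).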